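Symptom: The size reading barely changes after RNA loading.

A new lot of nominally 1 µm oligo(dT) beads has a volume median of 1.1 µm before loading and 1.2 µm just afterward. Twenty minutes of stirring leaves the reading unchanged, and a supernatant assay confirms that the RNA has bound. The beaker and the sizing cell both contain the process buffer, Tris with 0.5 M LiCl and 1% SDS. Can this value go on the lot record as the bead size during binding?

Yes, record it. Size readings become misleading when RNA-loaded beads are put into deionized water, where they can gather into clusters of roughly 3–6 µm within minutes despite stirring. Your freshly loaded beads were both stirred and measured in high-salt buffer containing SDS, where they are expected to remain single. A steady median close to the nominal diameter is the normal result, and bound RNA need not shift it appreciably. Enter 1.2 µm along with the buffer composition and bead concentration, and continue with the purification.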